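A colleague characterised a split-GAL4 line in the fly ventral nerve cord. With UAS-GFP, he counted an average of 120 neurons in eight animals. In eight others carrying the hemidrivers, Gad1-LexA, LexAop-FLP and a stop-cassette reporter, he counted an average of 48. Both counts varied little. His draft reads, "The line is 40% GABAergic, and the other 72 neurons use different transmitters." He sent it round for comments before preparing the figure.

Neither number is justified yet. Both require the 48 cells to be among the 120, but the counts come from different genotypes and reporters. An intersection can reproducibly label cells outside the counted parent, raising the apparent fraction and lowering the remainder. Transmitter intersections can even add up to nearly double the parent. Evidence on how widely this happens is thin, and its cause is unresolved, so there is no correction factor to borrow. He should proceed as follows.

1. Count the parent and the cholinergic, GABAergic and glutamatergic intersections with matched rearing, staining, imaging and counting rules. The fact that 48 is below 120 does not show that one set lies inside the other.
2. Add the three intersection counts. A total above the parent by more than counting error indicates overlap, outside cells or both. A total near 120 is inconclusive, because missed cells can cancel extra ones.
3. Stain the Gad1 intersection for GABA to measure its purity, and stain the other two to test overlap. If mutually exclusive classes still outnumber the parent, suspect outside labelling. Multiplying 48 by the purity will not help, since a truly GABAergic cell can still lie outside the parent.
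4. Compare cell positions, projections and reporter brightness across genotypes. Examine controls lacking FLP or one hemidriver for leak.
5. Stain the parent genotype itself for GABA. In each nerve cord, divide the cells positive for both GFP and GABA by all GFP-positive cells. This step matters most, because it gives the fraction directly and permits subtraction within each animal. For ChAT and VGlut, consider in situ hybridisation, as the antibodies label cell bodies poorly.

Until that measurement exists, the draft should give the two counts with genotype, spread and sample size, and omit both 40% and 72. It should call the second population the Gad1-LexA intersection and acknowledge that outside cells could contribute to any behaviour it produces.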